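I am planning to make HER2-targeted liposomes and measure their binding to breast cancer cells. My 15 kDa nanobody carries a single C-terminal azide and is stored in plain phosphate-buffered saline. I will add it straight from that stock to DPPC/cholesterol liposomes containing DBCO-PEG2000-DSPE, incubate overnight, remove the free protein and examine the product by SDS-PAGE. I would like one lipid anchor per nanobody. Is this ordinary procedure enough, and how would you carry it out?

The ordinary procedure is to couple through one engineered handle and expect one anchor. Its weak point appears when that handle is a cysteine freed with TCEP. For at least one nanobody, 15 minutes of reduction at room temperature followed by liposomes with 8 mol% maleimide gives an overly heavy conjugate, probably because the internal disulfide opens and takes on more PEG-lipid. That situation calls for shorter or colder reduction and less maleimide.

Your protein goes directly from saline into an azide–DBCO reaction. It meets neither reductant nor maleimide, so its disulfide stays closed and the single azide sets the attachment site. You can work in the normal way.

1. Measure the nanobody and lipid concentrations. Keep sodium azide preservative out of every buffer, because it consumes DBCO.

2. Prepare and extrude the liposomes as usual, and record their size. Set some aside as an untargeted control.

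3. Add the nanobody with accessible DBCO in molar excess, remembering that roughly half of the reactive lipid faces inward. Incubate overnight with gentle mixing at your customary temperature.

4. Save a little of the crude mixture, then remove uncoupled protein from the rest by size-exclusion chromatography.

5. Run free nanobody, crude mixture and purified liposomes on SDS-PAGE. Expect a conjugate a few kilodaltons above the free protein, allowing for the imprecise migration of PEG. The crude lane shows roughly how much coupled, and the purified lane shows whether the cleanup worked.

6. Measure particle size again to check for aggregation, and match the targeted and control samples by lipid concentration.

You have no reduction step to optimize and no reason here to reformulate the lipids. Once the gel shows conjugate with little free protein remaining, go ahead with the cell binding experiment as planned.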